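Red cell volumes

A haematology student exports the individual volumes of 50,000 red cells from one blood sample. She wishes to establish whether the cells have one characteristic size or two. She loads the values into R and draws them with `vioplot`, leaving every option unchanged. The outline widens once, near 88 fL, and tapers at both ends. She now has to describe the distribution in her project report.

This outline cannot justify the word "unimodal". The function's default smoothing can merge equal groups roughly two and a half within-group standard deviations apart, and neither a huge sample nor a textbook bandwidth guarantees otherwise. She should run Hartigan's test, `diptest::dip.test(volume)`, on unrounded values, and compare `DataVisualizations::MDplot` with a finely binned histogram. A small p-value is evidence against one mode, whatever the violin shows. If nothing emerges, she should report "no evidence of multimodality", naming her functions and the separation they detect in simulated samples of the same size.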